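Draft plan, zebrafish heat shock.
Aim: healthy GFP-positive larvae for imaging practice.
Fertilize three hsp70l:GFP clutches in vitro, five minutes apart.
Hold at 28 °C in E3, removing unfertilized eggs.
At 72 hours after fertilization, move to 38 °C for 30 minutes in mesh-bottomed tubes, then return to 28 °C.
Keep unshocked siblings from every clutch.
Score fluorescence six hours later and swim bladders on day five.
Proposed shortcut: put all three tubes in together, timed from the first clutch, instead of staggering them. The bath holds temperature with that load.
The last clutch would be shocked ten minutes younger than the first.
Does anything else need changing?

Ten minutes out of 72 hours is about 0.2 percent of the larvae's age. The clock records time since the first fertilization, and you are using it to mean that all three clutches are ready to respond to heat and tolerate it. That would fail if ten minutes carried them across a sharp developmental boundary. During early cleavage, such a gap is a good part of a cell cycle, but by three days siblings ordinarily differ in development by more than that. The hsp70l promoter is also inducible well before and after this age, so there is no narrow window for the last clutch to miss.

The shared timing must also deliver the same heat dose. Three tubes could cool a small bath, but you have established that yours holds temperature with that load. Mesh bottoms let warm water reach the larvae quickly, and moving the tubes in and out together gives each the same 30 minutes. Exposure to 38 °C for that long is a conventional, generally well-tolerated shock at this stage.

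What you finally observe is green fluorescence and an inflated swim bladder, which you take to mean a usable, healthy larva. Six hours is enough for GFP to be made and mature, and the unshocked siblings show how much signal is autofluorescence or baseline expression, including the lens expression this promoter can give. Those siblings also let you distinguish a poor clutch from heat damage when you score swim bladders on day five. Some larvae may be negative if the parents are hemizygous, but you will be selecting the fluorescent ones anyway. Because the aim is imaging practice, no conclusion depends on the clutches being equally bright or exactly matched in age.

Staggering would add handling without improving the larvae you get. Put all three tubes in together, timed from the first clutch, and leave the rest unchanged.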